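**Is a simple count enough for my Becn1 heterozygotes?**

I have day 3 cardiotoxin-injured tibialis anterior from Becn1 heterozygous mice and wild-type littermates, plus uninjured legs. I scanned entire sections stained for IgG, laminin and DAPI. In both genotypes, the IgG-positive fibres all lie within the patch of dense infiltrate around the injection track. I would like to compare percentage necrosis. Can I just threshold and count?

**Best answer**

Thresholding and counting is the usual first choice, and it is right for your sections.

It becomes misleading when fibres let IgG in without dying. There is limited evidence that this happens after injury in muscle with reduced autophagy, so your genotype makes it worth a thought. You would see positive fibres extending beyond the lesion, with normal size and shape, peripheral nuclei and no inflammatory cells around them. Those would need scoring as leaky, with a later harvest to check their fate. But you scanned entire sections, and your positives all sit inside the infiltrate in both genotypes. You have no such population to separate.

Go ahead and set each genotype's threshold from its own uninjured legs. Code the files, outline fibres using laminin, and calculate 100 × IgG-positive fibres / all fibres in the section. Compare genotypes using one value per mouse. I would also give the lesion's area and the number of positive fibres per square millimetre inside it, so readers can tell a larger lesion from a denser one.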